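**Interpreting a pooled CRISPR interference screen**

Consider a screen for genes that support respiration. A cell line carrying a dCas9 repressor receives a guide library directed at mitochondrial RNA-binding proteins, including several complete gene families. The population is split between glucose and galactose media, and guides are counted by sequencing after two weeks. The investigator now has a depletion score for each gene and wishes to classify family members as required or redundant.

Depletion scores arise when repressing a gene slows the growth of cells carrying its guides. A gene that was already silent therefore scores as dispensable, while repressing its paralog leaves the cell short of two members. Agreement among guides reveals neither problem, because all act in one background. Unedited HAP1, for instance, can lack FASTKD2. Evidence from different laboratories conflicts, so the actual screening stock must be tested.

Before classifying a family, assay every member in that stock by RT-PCR and immunoblot against an expressing line (143B serves for FASTKD2). For mitochondrial proteins, examine enriched mitochondria alongside lysate, with a loading control from the organelle.

Mark silent targets as untested and study them in cells that express them. Where a paralog is silent, record the fact and repeat the knockdown in a line making both proteins.

Next, remeasure the family in cells carrying individual guides, because depleting one member may reduce or increase another. Verify that rescue corrects these changes. A score can be read in the usual way when the family is fully expressed and the untargeted members remain steady.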